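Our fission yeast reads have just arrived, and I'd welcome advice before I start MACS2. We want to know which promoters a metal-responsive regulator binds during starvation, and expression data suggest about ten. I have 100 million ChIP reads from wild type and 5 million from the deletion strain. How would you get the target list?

With that twentyfold gap, trusting MACS2's scaling could halve your list. Make five subsets before deduplicating, using `samtools view -b -s 1.06` with seeds 1 to 5, and call each against the deletion at default settings. The evidence is slim, so run the full file too, preferring the subsets if they find more.

Then check for overlooked sites. Recall each subset with `-p 0.001 --scale-to large --nomodel --extsize L`, using your fragment length as L. Keep peaks that reliably pass pairwise irreproducible discovery rate analysis at 0.01. Getting the same list suggests that the threshold hid little.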